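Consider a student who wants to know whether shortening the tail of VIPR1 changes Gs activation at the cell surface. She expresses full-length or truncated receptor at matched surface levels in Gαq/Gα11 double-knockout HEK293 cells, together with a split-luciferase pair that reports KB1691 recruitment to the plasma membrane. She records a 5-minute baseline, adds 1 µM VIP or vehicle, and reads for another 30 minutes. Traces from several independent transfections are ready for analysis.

The first step in interpreting a recruitment trace is to ask which G proteins could have produced it. KB1691 overstates Gs activity when the receptor also activates Gq/11, as VIPR1 does at the surface of ordinary HEK293 cells. This student's cells lack both Gαq and Gα11, so that contribution cannot arise. A Gq/11 inhibitor would have nothing to block, and the standard analysis applies.

Begin by dividing every reading, L, by the mean baseline of the same well, L₀. This corrects for differences in starting brightness. For each construct and time point, calculate:

ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle).

The vehicle term accounts for substrate decay and the disturbance of adding liquid. The resulting curve, including its earliest portion, can be read as the Gs response.

Next, overlay the two constructs' curves, since truncation could alter duration as well as height. Integrate both over the same interval and compare the areas, treating each independent transfection as one replicate. The data already collected are suited to her question.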